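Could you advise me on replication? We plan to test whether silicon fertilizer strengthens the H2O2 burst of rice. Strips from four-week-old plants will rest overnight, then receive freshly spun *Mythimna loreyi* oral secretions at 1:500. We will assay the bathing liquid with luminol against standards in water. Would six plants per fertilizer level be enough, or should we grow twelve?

That depends on the size of your signal, and I notice that an unpurified fluid enters your measuring reaction but not your standards. Whenever that happens, its other ingredients can depress the readings without the calibration showing anything wrong. Peptide analysts face this when polymers and detergents survive cleanup and fewer peptides are identified, probably because ionization is suppressed.

Here the secretions bring the interference. Even at 1:500, they dim luminol and can conceal the whole burst of rice strips. Both fertilizer groups could look flat, and with six plants or twelve you would wrongly dismiss silicon.

Dialyze before settling the numbers. Heating is unlikely to remove a small inhibitor, and dilution sacrifices elicitor. Put the spun secretions in 3.5 kDa tubing, try cold water overnight with several changes, and keep what stays inside. In tubes without leaves, a 2 µM H2O2 addition should raise the light about equally in the working preparation and in water. If it falls well short, dialyze further. Then run a pilot at 1:100 with water controls, reading at baseline and one, three and five hours, and calculate replication from the variation among those plants.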